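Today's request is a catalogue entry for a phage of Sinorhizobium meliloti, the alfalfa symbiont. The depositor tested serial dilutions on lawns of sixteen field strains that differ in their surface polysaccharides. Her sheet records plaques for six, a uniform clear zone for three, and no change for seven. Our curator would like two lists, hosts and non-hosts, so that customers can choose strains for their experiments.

Six strains can go straight onto the host list. I'm unsure about the remaining ten. A clear zone might be killing without offspring, while an unmarked lawn might belong to a strain that makes phage in broth. The latter happens in Acinetobacter baumannii, though other bacteria can look more susceptible on agar, so I shouldn't assume a direction for rhizobia.

Would absorbance readings decide it? They wouldn't, because a culture can grow normally while releasing phage. The useful question is whether the phage outlasts repeated dilution.

I'll give each strain 10^4 PFU/ml in three tubes of TY at 30°C and take them through three growth cycles, with 1:100 transfers between, allowing time for regrowth. After every cycle I'll titre filtrate on one of the six confirmed hosts, where progeny can actually be seen. Phage in sterile medium will track carryover, strains without phage will reveal resident prophages or inhibitors, and a confirmed host will show that the conditions work.

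Without multiplication I expect at most 10^4/100^2, or 1 PFU/ml. If the controls behave, consistently detectable titres far above this earn "replicates in liquid". Strains that lose the phage get "no infection detected", with the depositor's plate score alongside.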